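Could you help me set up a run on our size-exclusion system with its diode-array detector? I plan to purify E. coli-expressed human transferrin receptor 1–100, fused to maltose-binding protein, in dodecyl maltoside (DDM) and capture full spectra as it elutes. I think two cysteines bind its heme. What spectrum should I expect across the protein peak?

After 2% DDM extraction and 0.2% thereafter, expect a band near 385 nm with a shoulder near 455 nm, so you could miss the two-thiolate site on any detector. Its split band, near 370 and 450 nm, appears with 1% Triton X-100 followed by 0.1%.

Prepare one membrane batch both ways, with fresh Triton and no imidazole. Run and reference each half in its own buffer. Neither trace establishes native coordination. If only one recipe repeatedly gives the split, keep its detergent and concentrations for comparing wild type with mutants, and report both wild-type traces.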